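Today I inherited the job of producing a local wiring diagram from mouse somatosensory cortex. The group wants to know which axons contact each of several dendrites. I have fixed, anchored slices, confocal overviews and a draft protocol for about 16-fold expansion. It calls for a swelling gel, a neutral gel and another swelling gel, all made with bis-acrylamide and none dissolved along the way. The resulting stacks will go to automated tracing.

The diagram depends on thin axons staying traceable, so I need even swelling. What worries me is casting straight into an existing gel. Bis that has reacted at just one end leaves a vinyl group hanging from the network, and the next polymerization will pick it up. The resulting ties should hamper chain movement. I can't wash away something covalently attached, so my essential change is to exhaust those groups before fresh monomer arrives.

1. I'll make the first acrylamide/acrylate gel with about 0.075% bis, denature the tissue and let it swell roughly fourfold in water.
2. I'll quench it by rocking gently for 2.5 hours at 37 °C in pure water containing 0.2% ammonium persulfate and 0.2% TEMED. Monomer must be absent, or I'll just grow more attached polymer.
3. I'll give it 30 minutes in water at 37 °C and another 30 at room temperature, so carried-over initiator doesn't set the next mixture early.
4. I'll apply any antibodies and re-expand in water.
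5. I'll cast the uncharged acrylamide gel throughout. Without that support, the ionic monomers would cost me about half the sample's width.
6. I'll repeat the quench and washes, since this gel introduces new vinyls, and confirm that my fluorophores survive.
7. I'll soak in the last swelling mixture, polymerize it and expand in water.

I'll log landmark distances throughout, because total expansion is the factor retained at the last gelation times the swelling afterward. Shrinkage during soaking would implicate the support gel. Weak final swelling could mean linked networks, too much bis or bad sodium acrylate. I'll test the quench before lowering bis, which risks unstable gels.

Some uncleaved recipes expand well without this treatment, and its separate contribution isn't established. Before tracing, I'll run neighboring slices with and without it, register them to their unexpanded images, and compare scale, warping and axon continuity.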